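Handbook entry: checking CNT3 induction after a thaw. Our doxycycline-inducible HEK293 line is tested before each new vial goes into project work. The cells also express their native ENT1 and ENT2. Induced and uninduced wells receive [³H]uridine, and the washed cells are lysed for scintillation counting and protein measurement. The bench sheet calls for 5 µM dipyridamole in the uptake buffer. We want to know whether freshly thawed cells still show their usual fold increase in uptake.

Use dipyridamole as written. It needs a second look when unlabelled uridine is measured by mass spectrometry, because that signal includes the cells' own uridine. Blocking both exit routes may trap this pool, raising the control and shrinking the fold increase. Here the counter detects only tritium, so the cells' own uridine contributes no counts.

1. Equilibrate both sets of wells in sodium-containing buffer at 37 °C for at least 20 minutes, since CNT3 is driven by an ion gradient.
2. Add the tracer with 5 µM dipyridamole to triplicate wells. This suppresses entry and escape of label through ENT1 and ENT2.
3. Stop at the same time in every well, within the linear period, so that the counts reflect a rate.
4. Wash four times with ice-cold buffer to remove extracellular label, then lyse and count.
5. Normalise to protein, because cell density can differ, and divide induced by uninduced uptake.
6. Compare the ratio with our known-good batches, since thresholds from other cells or readouts may not apply.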